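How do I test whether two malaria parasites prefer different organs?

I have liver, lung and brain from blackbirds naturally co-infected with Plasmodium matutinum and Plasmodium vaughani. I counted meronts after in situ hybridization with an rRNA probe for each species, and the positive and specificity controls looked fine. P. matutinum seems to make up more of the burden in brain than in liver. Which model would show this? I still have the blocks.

Most people would model A/(A + B) from the two species densities, but meronts missed by one probe could then masquerade as an organ preference, despite good controls. First stain an adjacent section from every block with a genus-wide probe and measure its density, G, in matching regions. Repeat some genus sections to gauge sampling noise. Report any shortfall beyond that noise, 1 − (A + B)/G, as unassigned, without sharing it out. The first species' share then lies between A/G and 1 − B/G. If the brain and liver ranges overlap, missed meronts could explain your pattern.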